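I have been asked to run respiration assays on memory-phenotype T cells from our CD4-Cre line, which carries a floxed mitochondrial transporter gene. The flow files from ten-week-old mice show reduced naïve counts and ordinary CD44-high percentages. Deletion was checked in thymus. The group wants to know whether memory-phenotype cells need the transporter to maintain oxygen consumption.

Normally I would sort CD44-high cells and assay them, but that assumes they are mutant. Rare undeleted cells can refill this compartment as mutants disappear, making the transporter look dispensable. Youth, ordinary percentages and thymic deletion do not exclude that.

First I will sort naïve and CD44-high cells, both CD4 and CD8, and use PCR to distinguish floxed from deleted alleles. Only deleted subsets go into the assay. If the CD44-high cells kept the gene, I have learned that mutants persist or compete poorly, and nothing about mutant memory cells.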